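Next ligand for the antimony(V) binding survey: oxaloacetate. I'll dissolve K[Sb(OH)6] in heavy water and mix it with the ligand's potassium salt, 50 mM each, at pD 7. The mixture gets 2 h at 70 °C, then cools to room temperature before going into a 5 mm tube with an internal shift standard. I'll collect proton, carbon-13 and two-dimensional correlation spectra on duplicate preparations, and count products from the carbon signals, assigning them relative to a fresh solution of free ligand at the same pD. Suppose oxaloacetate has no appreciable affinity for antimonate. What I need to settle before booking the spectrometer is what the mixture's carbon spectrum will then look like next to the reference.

The comparison depends on the ligand surviving the heating, and oxaloacetate is a β-keto acid that decarboxylates without any help from antimony. Near neutrality its half-life is roughly hours at room temperature, and I'd estimate minutes to a few tens of minutes at 70 °C. It would need a half-life of more than ten hours at that temperature to come through nearly intact. Your two hours should convert most or all of it to pyruvate and carbon dioxide or bicarbonate, also pushing the unbuffered pD upward.

Heavy water adds a smaller complication. Oxaloacetate's methylene protons exchange through the enol, so the pyruvate will have a largely deuterated methyl group. That carbon will be a weak multiplet, with little signal in proton-detected correlations. The methylene carbon in your reference will be similarly hard to see.

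So even with no binding, the spectra won't match. The fresh reference should show mainly keto oxaloacetate at roughly 200, 175, 169 and 50 ppm, with minor hydrate and enol signals. In the heated mixture those will be weak or absent, replaced by pyruvate at roughly 206, 171 and 27 ppm and bicarbonate near 161 ppm, depending on how much carbon dioxide escapes. You may also see small signals from pyruvate hydrate and its aldol dimer. Counting these as antimony complexes would give you a false positive, and duplicates would reproduce it.

Before booking, add a ligand-only sample heated identically and a pyruvate reference with and without antimonate, and recheck pD after heating. Only antimony-dependent signals are candidates for complexes, and they could belong to a breakdown product. To test oxaloacetate itself, mix it fresh, keep it cool and use short acquisitions alongside a time-matched control, since even the reference will decay during a long carbon run. Antimonate exchanges ligands slowly, so a negative result in the cold would exclude only binding that is fast enough to compete with decomposition.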